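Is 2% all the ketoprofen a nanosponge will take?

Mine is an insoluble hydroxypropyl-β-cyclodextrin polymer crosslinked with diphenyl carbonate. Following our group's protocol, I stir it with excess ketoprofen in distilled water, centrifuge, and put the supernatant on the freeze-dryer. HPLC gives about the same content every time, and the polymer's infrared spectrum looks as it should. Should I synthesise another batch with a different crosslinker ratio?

Best answer: Try your present batch in absolute ethanol, provided it neither dissolves nor goes tacky. That sounds backwards because ethanol weakens inclusion, but scarce dissolved ketoprofen is probably your real limit. You're also binning whatever loaded sponge pellets.

Dissolve 100 mg of drug in 10 mL, add 50 mg of sponge, and stir under foil for 48 hours at room temperature. Keep the filter cake and dry it for about three days. You could get around ten times more in. This isn't established for every drug, so measure it against water loading before resynthesising anything.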